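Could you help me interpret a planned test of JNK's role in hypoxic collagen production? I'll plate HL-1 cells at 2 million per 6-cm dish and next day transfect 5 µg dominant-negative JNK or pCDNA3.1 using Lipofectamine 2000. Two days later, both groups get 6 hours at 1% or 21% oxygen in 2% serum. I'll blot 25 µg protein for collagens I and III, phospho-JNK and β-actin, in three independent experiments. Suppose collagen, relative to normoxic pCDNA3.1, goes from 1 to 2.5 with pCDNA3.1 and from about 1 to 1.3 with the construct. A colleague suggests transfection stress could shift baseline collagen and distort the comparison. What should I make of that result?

Transfection stress could alter collagen expression, but both groups receive the same lipid, DNA mass and recovery time, so that burden is shared. What might not cancel is the burden of expressing a protein, which the empty vector lacks. The normoxic dishes test this directly, and both sit at about 1. For a raised baseline to conceal an intact 2.5-fold response, the construct's normoxic value would need to be near a ceiling, which it plainly is not. Stress appearing only when expression and hypoxia combine remains possible, but it would have to remove most of the collagen response at equal protein loading. That is unlikely over six hours without noticeable cell loss.

Incomplete transfection also matters, because the blot averages all cells. However, untransfected cells should respond normally, so they would dilute the inhibition and cannot explain it. Phospho-JNK is an imperfect check on delivery, since dominant-negative JNK can block signalling to substrates while endogenous JNK remains phosphorylated. Phospho-c-Jun would report inhibition more directly.

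The result supports JNK signalling being needed for much of the hypoxic rise in cell-associated collagen in HL-1 cells. Induction falls from 2.5-fold to about 1.3-fold, so the increase above baseline shrinks from 1.5 to 0.3, or by roughly 80%. The matched vector and unchanged normoxic baseline answer the colleague's concern. The small remaining response could reflect untransfected cells, incomplete inhibition or another pathway.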